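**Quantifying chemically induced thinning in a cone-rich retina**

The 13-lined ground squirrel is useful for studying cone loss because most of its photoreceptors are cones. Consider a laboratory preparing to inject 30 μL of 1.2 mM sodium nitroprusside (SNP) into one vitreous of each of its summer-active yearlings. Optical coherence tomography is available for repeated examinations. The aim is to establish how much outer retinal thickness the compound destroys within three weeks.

Most investigators would first inject vehicle into the other eye and use it as the reference. This works only if the drug's effect stays on one side. In this species, a damaging dose of SNP can also injure the fellow eye, sometimes about as severely. When eyes of equal starting thickness lose fractions t and c, their comparison gives an apparent thinning of 1 − (1 − t)/(1 − c), which falls to zero as c approaches t.

A sound design therefore rests on baseline measurements and on animals that never receive SNP.

1. **Allocate.** Randomize animals, balanced for age and season, to SNP in one eye and vehicle in the other, or to vehicle in both. Include enough to accommodate nonresponders.
2. **Image.** Examine both eyes at baseline and on days 1, 3, 7, 14, and 21. Initial distortion takes one to two weeks to settle, so thinning is assessed at the last two visits.
3. **Grade.** Because lesions are uneven, sample several registered sites within volume scans. A masked reader records outer retinal thickness, outer band integrity, and lesion extent.
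4. **Calculate.** An eye's loss is 1 − follow-up thickness/baseline thickness. The drug effect is the mean loss of SNP eyes less that of control animals, each animal contributing one value.
5. **Assess the fellow eyes.** Compare their losses with the control animals in the same manner. State the number affected alongside the mean.

Contralateral injury is supported by sparse imaging evidence, without histology, and its cause is unknown. No standard adjustment exists, and an uninjected fellow eye cannot be presumed healthy. Concentrations of about 0.25 mM or below appear to spare both eyes and so produce no model. Fellow-eye controls may still suit ATP, iodoacetic acid, or tunicamycin, provided those eyes are first checked against baseline.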